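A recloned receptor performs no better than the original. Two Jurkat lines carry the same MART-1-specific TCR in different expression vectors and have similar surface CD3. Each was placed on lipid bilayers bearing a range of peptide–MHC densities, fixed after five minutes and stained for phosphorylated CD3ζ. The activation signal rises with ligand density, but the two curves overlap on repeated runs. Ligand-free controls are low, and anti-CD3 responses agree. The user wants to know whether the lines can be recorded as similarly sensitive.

The likely explanation is that the lines really are similarly sensitive. A false tie is a concern when activation is read by CD69 after overnight coculture. That marker accumulates until it nears a limit, letting a weaker receptor make up lost ground, and the remedy is to read it at roughly 4 hours.

These samples were fixed at five minutes and stained for CD3ζ phosphorylation, one of the first events in receptor signalling. There was no long accumulation in which to catch up. The signal also changes with ligand density, so the assay has room to reveal a difference.

Proceed with the standard analysis. Subtract each line's ligand-free background, plot signal against density, and find the density each needs for the same intermediate response. Divide one density by the other for each run, and report the ratio with its uncertainty. If it stays close to one, record that there is no detectable difference in early signalling sensitivity over the range tested. No change of timing or additional CD69 experiment is needed to support that statement.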